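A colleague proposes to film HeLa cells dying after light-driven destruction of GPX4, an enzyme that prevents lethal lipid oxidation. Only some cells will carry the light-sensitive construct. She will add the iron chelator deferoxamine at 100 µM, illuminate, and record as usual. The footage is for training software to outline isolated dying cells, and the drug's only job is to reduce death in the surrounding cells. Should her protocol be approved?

In this HeLa system, 100 µM deferoxamine restrains the spread of death while leaving the light-triggered cells to die. That misleads people who are asking whether those cells need iron. Since laboratories' results differ, they should compare it in their own cultures with 100 µM 2,2′-bipyridyl, a chelator that protects both populations in this system, and score each population separately.

Our colleague is drawing no conclusion about iron. She wants dying cells with living neighbors, and why the drug gives that pattern makes no difference to her footage. Approve the protocol as written.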